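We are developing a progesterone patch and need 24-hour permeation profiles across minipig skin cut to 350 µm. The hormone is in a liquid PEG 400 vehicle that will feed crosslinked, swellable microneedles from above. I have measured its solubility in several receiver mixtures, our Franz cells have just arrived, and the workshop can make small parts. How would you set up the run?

Clamp a rigid open grid over each array before any liquid goes in. Your needles need skin water to swell, and beneath a free-standing porous weight they may work loose first, making progesterone look impermeable.

Ask the workshop for steel discs 28 mm across and 0.5 mm thick, with about 60 mm² of central openings, plus 0.5 mm spacer rings to accommodate swelling. Experience with these sizes is slim, so test them against your cells and backing thickness.

1. Secure the skin under a ring and rest it on dental wax.
2. Push the array in for 30 seconds with a flat syringe plunger.
3. Stack the grid and donor on top, and clamp them to the receiver.
4. Add about 1 mL of formulation, seal, and take the first sample by 15 minutes.

Use your solubility figures to choose enough receiver co-solvent for sink conditions, and run cells without needles alongside. At takedown, every array should be swollen and seated, and methylene blue should show all its holes.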